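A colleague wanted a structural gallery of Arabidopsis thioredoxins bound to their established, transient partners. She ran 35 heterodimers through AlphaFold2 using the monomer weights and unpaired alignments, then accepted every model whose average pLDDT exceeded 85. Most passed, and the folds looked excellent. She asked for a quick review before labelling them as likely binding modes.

This gallery could easily present two nicely folded but misplaced proteins as a complex. Average pLDDT mostly reflects folding and is little better than guessing for docking. Restricting it to the interface helps, but barely improves on pTM and still confuses moderately accurate poses with wrong ones. Interface energy tends to separate them better.

She should return to all the models, including the rejects, and relieve clashes with Rosetta FastRelax, holding backbone and side chains near their starting coordinates with unramped constraints. Next she should calculate cross-interface energy in InterfaceAnalyzer using REF15. Models at about −16 Rosetta units or below belong in the provisional gallery. Interface pLDDT above about 84, averaged over residues within 4 Å of the other chain, strengthens their case, although a middling value alone should not exclude them.

The advantage has not appeared in every lab, and energies shift with interface size and protocol. She should therefore model some solved thioredoxin complexes, compare both scores, and set her threshold from those.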